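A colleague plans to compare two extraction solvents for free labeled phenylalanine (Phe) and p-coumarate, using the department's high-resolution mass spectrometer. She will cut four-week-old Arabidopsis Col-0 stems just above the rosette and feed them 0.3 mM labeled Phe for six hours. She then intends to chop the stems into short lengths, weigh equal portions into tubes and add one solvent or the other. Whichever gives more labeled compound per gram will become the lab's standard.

**Review**

The sampling needs to change before the solvents can be compared fairly. In stems fed this way, labeled Phe and p-coumarate are about twenty to thirty times more concentrated in the bottom 2 cm than in the rest. Equal weights of chopped stem are therefore far from equivalent. A tube that happens to receive extra basal pieces could make its solvent look much better, and the upper pieces dilute the signal in every tube. High mass resolution cannot correct either problem. Agreement in the unlabeled compounds would be false reassurance, as those are similar along the stem.

I recommend this procedure:

1. Keep the planned dose and duration. Feed from 0.5 mL of medium in 1.5 mL tubes, refilling as necessary.
2. Rinse each stem three times to reduce adhering medium.
3. Measure off the bottom 2 cm and keep it apart from all other tissue. This is the change that matters most.
4. Pool ten basal segments per replicate and grind them frozen to a uniform powder.
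5. Divide each powder into two weighed portions, one for each solvent.
6. Calibrate for basal concentrations and compare yields per gram within each pair.

The upper stem is unnecessary for this question. If she also wants to test the solvents on weakly labeled tissue, she should first profile labeled and unlabeled Phe and p-coumarate in consecutive 2 cm segments from three replicate sets. Briefly dipped, rinsed stems serve as the carryover control, and a high reading there calls for better rinsing and another run. Where label drops steeply, upper segments need their own standards. Reasonable ranges to try first are 0.2–100 nmol/g fresh weight for labeled Phe and tenfold lower for labeled p-coumarate.

The solvent comparison should go ahead on split powder from basal segments.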